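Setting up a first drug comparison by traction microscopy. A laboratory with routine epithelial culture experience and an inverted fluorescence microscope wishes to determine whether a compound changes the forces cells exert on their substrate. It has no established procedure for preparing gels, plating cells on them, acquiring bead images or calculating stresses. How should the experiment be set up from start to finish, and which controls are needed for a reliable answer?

Use collagen-coated polyacrylamide gels and image the same fields before treatment, after treatment and after cell removal. Precast bead gels are worth buying for a one-off study.

1. Cast gels about 100 µm thick on glass-bottom dishes treated with methacrylate silane, including 0.2 µm fluorescent beads. A mix of 5% acrylamide and 0.15% bisacrylamide gives roughly 4 to 5 kPa. Polymerise with 0.05% ammonium persulfate and 0.1% TEMED, handling the neurotoxic monomer carefully. Verify stiffness by indentation if possible.

2. Activate with 0.5 mg/mL sulfo-SANPAH under UV, rinse, and coat with 0.1 mg/mL collagen I overnight at 4 °C.

3. Seed about 2,000 cells/cm² and measure isolated cells the next day. Use monolayers if the question concerns tissue behaviour, matching density and timing between groups. Control traction can fall as a sheet closes, in some cells enough to reverse the comparison. Unless only one state matters, seed for both about 80% coverage and full closure, test vehicle and drug at each, and analyse the states separately.

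4. Run a pilot, aiming for peak displacements around 0.5 to 2 µm. Use softer gels if movement is barely detectable and stiffer ones if tracking fails.

5. Image cells and surface beads at 40x and 37 °C with stable pH, saving 10 to 15 positions per gel. Take a baseline, dose, and reimage after 30 to 60 minutes, or longer for slow-acting compounds.

6. Add SDS to about 0.5% without moving the dish, then capture the relaxed reference.

7. Correct drift and run the PIV and FTTC plugins in Fiji. Enter pixel size, Young's modulus and a Poisson ratio near 0.5, keeping window size and regularisation constant. Report absolute RMS traction, strain energy and cell area, plus coverage for layers.

The essential controls are matched vehicle, a cell-free gel for the noise floor, a viability check, and 10 µM Y-27632 for 30 minutes to show that relaxation is detectable.

Use two or three gels per condition in at least three independent experiments, with every condition represented in each gel batch. Compare the change from baseline between drug and vehicle, treating experiments as the replicates. Analyse one pilot dish completely before scaling up.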